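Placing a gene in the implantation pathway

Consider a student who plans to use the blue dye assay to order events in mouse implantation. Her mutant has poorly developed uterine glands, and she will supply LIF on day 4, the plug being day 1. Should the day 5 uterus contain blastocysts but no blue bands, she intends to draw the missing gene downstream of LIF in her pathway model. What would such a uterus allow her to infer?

Absent bands show only that attachment has not yet occurred. In some gland-deficient mice, receptivity comes about a day late, so LIF fails on day 4 but restores attachment on day 5. A blank uterus therefore cannot place a gene downstream of LIF.

The student should compare day 4 LIF, day 5 LIF and vehicle, scoring all on day 6 and flushing blank horns for blastocysts. If day 5 beats both other groups, she should conclude that LIF can restore attachment without the gene, and then assess decidualization separately.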